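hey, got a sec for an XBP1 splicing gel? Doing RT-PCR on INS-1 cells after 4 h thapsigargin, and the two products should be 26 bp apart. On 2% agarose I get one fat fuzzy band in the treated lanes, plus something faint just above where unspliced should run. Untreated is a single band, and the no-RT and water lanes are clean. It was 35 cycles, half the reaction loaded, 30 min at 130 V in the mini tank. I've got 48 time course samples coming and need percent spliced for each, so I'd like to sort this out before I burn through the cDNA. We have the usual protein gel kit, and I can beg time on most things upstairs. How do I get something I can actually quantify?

Use your protein kit to run a native 8% polyacrylamide gel in TBE, with no SDS or stacker. A short run on 2% agarose struggles with 26 bp, and the faint upper band is probably a spliced/unspliced heteroduplex, encouraged by 35 cycles.

- Test 22, 25 and 28 cycles on one treated cDNA, and choose the lowest that gives clear bands, since heteroduplexes accumulate as PCR plateaus.
- Load 2 to 5 µL and run at 100 V for roughly 60 to 90 minutes, depending on product size. Post-stain with SYBR Gold or GelRed and image without saturation.
- Subtract background and divide each band's intensity by its length. Percent spliced is then 100 times spliced divided by the sum of both forms. If a little heteroduplex remains, assign half to each.

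Try this on untreated cDNA, treated cDNA and a mixture. The mixture should give two clean bands even if thapsigargin has driven splicing nearly to completion.

For 48 samples, ask upstairs about a Fragment Analyzer or Bioanalyzer, which gives you peak areas and saves several gels. Otherwise, 3% high resolution agarose, run slowly in a longer tank, works well for products under about 300 bp. Whichever you use, include the same reference sample in every run.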